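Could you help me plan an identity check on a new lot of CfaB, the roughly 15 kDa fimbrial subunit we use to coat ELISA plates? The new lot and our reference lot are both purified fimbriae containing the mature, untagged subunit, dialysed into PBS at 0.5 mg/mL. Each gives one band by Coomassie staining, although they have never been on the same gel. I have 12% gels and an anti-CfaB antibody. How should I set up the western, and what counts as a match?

Run the two lots side by side and compare their positions directly.

That comparison needs more care when one sample is whole-cell lysate, which can slow CfaB so that it sits above the identical purified protein. The reference then has to be mixed into lysate lacking the target. Both of your samples are purified and in the same buffer, so the reference lot is the right comparator as it stands.

1. Dilute both lots to the same concentration in PBS. Choose a load that gives a sharp, unsaturated band with your antibody. If you do not know that load, try 10, 30 and 100 ng of each.
2. Add the same reducing sample buffer to both, and heat them together under your usual conditions for dissociating these fimbriae.
3. Load equal volumes on one 12% gel, with the new lot between two lanes of reference at the same load. This makes an uneven run easy to recognise. Include a prestained ladder that covers 10 to 25 kDa.
4. Run until that region is well separated, stopping before the dye front leaves the gel.
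5. Transfer to a 0.2 µm membrane, which retains small proteins well. Block, probe with anti-CfaB and the appropriate secondary antibody, and take an unsaturated image.
6. Accept the identification if the new lot gives a reactive band near 15 kDa that lines up with the reference bands on either side.

If the two reference lanes disagree with each other, repeat the gel. If they agree and the new lot reproducibly runs elsewhere or gives a doublet, investigate a real difference. A lower band could reflect degradation, and a higher one could reflect incomplete processing. Intact mass measurement would help to distinguish these.

Once the lot passes, compare its coating performance with the reference in your ELISA before putting it into routine use.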